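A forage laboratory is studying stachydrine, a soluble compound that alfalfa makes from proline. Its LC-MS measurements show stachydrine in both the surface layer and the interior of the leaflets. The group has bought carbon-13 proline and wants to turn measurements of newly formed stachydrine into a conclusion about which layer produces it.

Let L be the labeled stachydrine in one layer. Then dL/dt = synthesis + import − export − breakdown.

Incubating that layer alone sets import to zero, but L reports normal synthesis only if the cells stay functional and retain their product. That can fail badly, since isolated lupin epidermis loses almost its entire alkaloid pool within hours. Alfalfa may differ, which comparing unlabeled stachydrine before and after incubation would reveal.

It follows that the layers should stay joined during labeling. Supply proline through the petiole of a whole detached leaf, and peel and freeze only at harvest.

Import must now be addressed. Product is made before it moves, so sample replicate leaves at 0, 6, 10, 18 and 24 hours, extending the series if labeling is weak. With U as unlabeled product, a source should tend to lead in both L per unit mass and 100 × L / (L + U), although a large U depresses the latter.

The synthesis term depends on supply, so measure labeled proline too. Finally, transport may outrun sampling, so confirm the location independently, for example by early mass spectrometry imaging.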